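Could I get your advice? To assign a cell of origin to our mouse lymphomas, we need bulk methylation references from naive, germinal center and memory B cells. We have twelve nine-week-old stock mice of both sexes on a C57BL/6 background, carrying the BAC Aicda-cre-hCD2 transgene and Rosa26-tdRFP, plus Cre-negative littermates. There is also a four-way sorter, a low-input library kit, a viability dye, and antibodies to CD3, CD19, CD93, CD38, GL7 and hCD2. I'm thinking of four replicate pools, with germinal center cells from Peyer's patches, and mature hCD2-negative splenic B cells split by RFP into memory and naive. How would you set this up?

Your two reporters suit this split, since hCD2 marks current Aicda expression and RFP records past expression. That is enough only if past expression means a past immune response. Could a cell turn red without one? Any brief Cre activity during development would permanently label naive descendants, which would lose CD93 and pass your gate. Memory is scarce in young, unimmunised mice, so a few percent of background could make that reference mostly naive. Cre-negative littermates cannot reveal this.

Such background may differ between laboratories, so measure yours. Before pooling, compare the RFP frequency in CD93-positive transitional cells with that in mature B cells. Similar frequencies would suggest that the label barely selects for memory.

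I would also buy IgM and IgD antibodies, then sort live CD19-positive, CD3-negative singlets from four pools of three mice. Among splenic CD38-high cells lacking CD93, GL7 and hCD2, take RFP-positive, IgM-negative, IgD-negative cells as memory and RFP-negative, IgD-positive cells as naive. Take CD38-low, GL7-positive, hCD2-positive germinal center cells from the patches. Describe the memory reference as switched memory, since it omits unswitched cells.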